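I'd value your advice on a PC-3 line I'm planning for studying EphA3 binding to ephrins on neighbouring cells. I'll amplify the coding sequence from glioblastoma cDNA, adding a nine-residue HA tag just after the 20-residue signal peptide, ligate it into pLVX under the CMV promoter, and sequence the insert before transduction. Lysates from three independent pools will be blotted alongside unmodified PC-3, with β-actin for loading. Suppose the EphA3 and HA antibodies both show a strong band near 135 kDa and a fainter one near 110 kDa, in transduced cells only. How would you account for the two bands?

I'll start with the masses. EphA3 has 983 residues and weighs about 110 kDa. Removing the signal peptide subtracts roughly 2 kDa and HA adds about 1 kDa, so the bare chain should run near the lower band. The ectodomain has about five potential N-glycosylation sites, and at roughly 2 kDa per immature glycan or 3 to 5 kDa of apparent mass per complex glycan, I'd expect around 120 kDa in the ER and 125 to 135 kDa after maturation. Recognition by both antibodies, only after transduction, ties both bands to the construct.

Could the tag disrupt processing or trafficking? It leaves the hydrophobic targeting sequence and the residues before the cleavage site intact, and this is a standard position for tagging receptors. A retained signal peptide would add only 2 kDa, far short of the 25 kDa gap. Serious ER retention should make the smaller, immature material dominate, which is the opposite of this pattern.

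I also wonder whether CMV-driven expression saturates folding or glycosylation. Translation takes roughly three minutes, folding and export take perhaps an hour, and mature receptor probably lasts several hours. A minor immature pool is therefore expected even without saturation, and overload severe enough to matter would make that pool prominent. Proteolysis is possible, but a fragment retaining the N-terminal HA would have to lose about 25 kDa from its C-terminus, and I don't need that coincidence to explain a band near the predicted mass.

I'd read the 135 kDa band as mature, glycosylated HA-EphA3 and the 110 kDa band as a minor unglycosylated or immature, lightly glycosylated form. PNGase F should collapse them to about 110 kDa, while the upper band should largely resist Endo H. The pattern favours normal trafficking, and anti-HA staining of live, unpermeabilised cells would confirm surface display before the ephrin experiments.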